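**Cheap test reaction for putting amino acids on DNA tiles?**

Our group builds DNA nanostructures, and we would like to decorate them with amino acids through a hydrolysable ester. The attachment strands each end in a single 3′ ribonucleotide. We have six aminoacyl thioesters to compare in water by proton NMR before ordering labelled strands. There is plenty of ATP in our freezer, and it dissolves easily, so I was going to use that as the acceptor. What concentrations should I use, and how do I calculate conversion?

**Accepted answer**

Buy some adenosine, because the choice of acceptor matters more than fine adjustments to concentration. ATP reacts much less readily with these donors than the nucleoside does, and so do ADP and AMP. Their extra negative charge probably makes the 2′,3′-diol harder to deprotonate, although that explanation is an inference. Your terminal ribonucleotide hangs from a singly charged phosphodiester, which behaves much like the nucleoside. ATP could therefore make workable chemistry look hopeless.

For each tube, use about 20 mM unprotected adenosine and 200 mM thioester in 0.5–1 M MES at pH 6.5 and room temperature. Deal with any solubility trouble by going down to 2 mM adenosine. The donor needs a free amine, since N-acylation blocks the reaction. Going to pH 8–9 speeds things up but costs yield, selectivity and ester lifetime.

Monitor for a day or longer, and use the H1′ integrals:

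Yield = (2′-ester + 3′-ester + bis-ester) / all nucleoside species, including starting material.

Expect around a fifth to a quarter with a simple alanine thioester. The exposed primary alcohol takes up very little. You can confirm that with 2′-deoxy and 2′,3′-dideoxy nucleosides, which retain it but should hardly react.

Next, try your best donors on a labelled attachment strand annealed to its complement. Your design helps here, because DNA ending in one ribonucleotide has no internal 2′-hydroxyls to confuse the readout. Keep the esters intact by running denaturing gels cold and near pH 5. A version of the labelled strand with a 3′-phosphate should show next to nothing. Near ties may swap places on the strand, and overhangs in the tile may shift yields.

Not every lab sees the same behaviour, so put one ATP tube next to its adenosine counterpart and check which better predicts your strand.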